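"It still binds, so the preparation is fine." You might say that of a disordered protein fragment that has been unfolded during purification. Yet if it has two binding motifs, the stronger can keep holding while the weaker has largely let go, possibly because the structure that lined them up never returns.

Now take a cytokine, an immune signalling protein, with a mutation that makes it bind one purified receptor chain poorly. You might expect it to fall off cells too. But it can bind them well, probably because the complete receptor has another chain to catch it. In each case, something has been taken from the native arrangement, and an interaction looks weaker for it.

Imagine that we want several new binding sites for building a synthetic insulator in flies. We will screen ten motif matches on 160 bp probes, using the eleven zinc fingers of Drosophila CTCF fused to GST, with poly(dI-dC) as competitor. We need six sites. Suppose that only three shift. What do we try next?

Before ordering more DNA, notice that we too have taken something away, namely everything on either side of the fingers. Our three successes reassure us just as the strong motif did, without showing that the reagent can do all that CTCF does. Our seven failures are like the cytokine tested against one chain, and may include perfectly good binders.

For fly CTCF, the fingers really do miss sites that the whole protein shifts. We don't know whether they lack contacts or simply fold less well. And unlike the unfolded fragment, ours is missing sequence, so the repair begins with cloning.

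Put the entire coding sequence into the GST vector, because bacteria can make it in active form. Confirm that the product is intact, then retest the seven, titrating from a starting point of 0.2 µg. Run GST alone, unrelated DNA and a known site beside them. If those controls behave, every new shift counts as a bound site, whatever the fingers said. Give up only on probes that stay put across the full-length titration.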